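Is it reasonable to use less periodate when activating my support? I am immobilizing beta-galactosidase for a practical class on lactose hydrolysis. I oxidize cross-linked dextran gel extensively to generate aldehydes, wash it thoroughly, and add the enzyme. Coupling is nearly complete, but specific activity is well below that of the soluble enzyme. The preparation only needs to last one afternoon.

Yes, go ahead. Cutting back reactive groups becomes risky when the underlying material is hydrophobic, as lignin is, because the enzyme then meets more surface that can adsorb and probably damage it. Dextran is a hydrophilic gel with no such surface to uncover. The usual reasoning applies, and fewer attachment points should mean less distortion. Try half and a quarter of your periodate dose, keeping the enzyme amount and incubation unchanged. Check that enough protein still couples, and give the class whichever washed gel hydrolyzes lactose fastest per gram.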